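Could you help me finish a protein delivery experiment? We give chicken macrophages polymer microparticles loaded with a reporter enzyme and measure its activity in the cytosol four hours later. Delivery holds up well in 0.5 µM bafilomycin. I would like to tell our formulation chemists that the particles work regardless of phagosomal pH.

That message could mislabel particles that need only slight acidity, which bafilomycin may leave behind. So far, only strong acidification appears unnecessary. Findings vary, and this concern comes from mouse dendritic cells, so test your macrophages.

1. Track internalised, pHrodo-labelled particles for all four hours, looking for any rise above their initial brightness under bafilomycin.
2. Compare delivery in vehicle, bafilomycin and just enough continuously present ammonium chloride to prevent brightening. Confirm that the enzyme readout is unharmed.
3. Call acidification dispensable, within assay sensitivity, only if delivery survives both drugs with neutralisation verified. Inhibition by the base alone could reflect either pH or side effects.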